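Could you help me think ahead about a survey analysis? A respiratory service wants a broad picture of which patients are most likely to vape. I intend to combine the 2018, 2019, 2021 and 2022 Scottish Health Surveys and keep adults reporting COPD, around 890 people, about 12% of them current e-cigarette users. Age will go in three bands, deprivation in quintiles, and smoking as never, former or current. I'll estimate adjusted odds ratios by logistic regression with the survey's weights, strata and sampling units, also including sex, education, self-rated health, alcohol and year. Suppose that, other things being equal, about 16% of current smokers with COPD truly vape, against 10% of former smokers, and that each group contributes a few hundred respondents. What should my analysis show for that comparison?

Prevalences of 16% and 10% correspond to odds of about 0.19 and 0.11, giving an odds ratio of roughly 1.7. Vaping is common enough here to ask whether that exaggerates the difference, but the prevalence ratio is 1.6. The two measures separate substantially when an outcome is much more frequent than this. Here the gap is far smaller than the sampling uncertainty and would not alter your picture of who vapes, so logistic regression suits the purpose.

For precision, suppose you have about 320 current and 420 former smokers. That gives around 51 and 42 vapers, and a standard error for the log odds ratio of about 0.22. Weighting, clustering and covariate adjustment might raise it to roughly 0.25. You would then have something like a 55–65% chance of reaching significance at the 5% level, so an interval that just includes 1 would be quite compatible with the difference you describe. Set former smokers as the reference, or request that contrast directly, to get the relevant interval.

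You should expect an adjusted odds ratio in the neighbourhood of 1.7 for current versus former smokers, with a 95% confidence interval of roughly 1.05 to 2.8 if the estimate lands near the truth. That would mean current smokers have about 70% higher odds of vaping and are about 60% more likely to vape.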